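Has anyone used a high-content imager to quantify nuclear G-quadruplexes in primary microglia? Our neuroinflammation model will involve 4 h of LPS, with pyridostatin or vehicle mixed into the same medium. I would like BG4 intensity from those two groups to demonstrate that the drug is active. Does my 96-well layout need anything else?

Add pyridostatin and matched vehicle wells without LPS, and judge activity from those. Concurrent LPS erases the drug's BG4 increase in an immortalized mouse macrophage line, which is good reason to check microglia before trusting a negative.

Image all four groups at 4 h in three independent experiments, using a dose tolerated with LPS. If the increase survives stimulation, report that. If it appears only in resting microglia, show both outcomes and limit your claim to those cells, leaving the cause of any cytokine change open. Lay out the plate with four groups.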